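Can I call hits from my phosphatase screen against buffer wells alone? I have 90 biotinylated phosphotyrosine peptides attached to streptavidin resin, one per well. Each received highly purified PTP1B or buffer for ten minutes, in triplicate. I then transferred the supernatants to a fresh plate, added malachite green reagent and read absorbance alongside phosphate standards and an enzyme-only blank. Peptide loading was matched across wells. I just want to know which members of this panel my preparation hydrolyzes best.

Yes, your planned comparison is appropriate. Convert absorbance to phosphate using the standards, subtract each peptide's buffer value and any phosphate contributed by the enzyme stock, and rank the replicate means with their uncertainties. Count a peptide as a hit when its release clearly exceeds the scatter of the blanks.

You may have seen much longer lists of controls for immobilized peptides. Those matter when activity is inferred from the disappearance of antibody staining. In that format, phosphatase stuck to a peptide can keep the antibody off and look just like turnover, so people need to probe for bound protein, strip it away and confirm that product forms.

You measured free phosphate in the supernatant, which is itself a reaction product. Enzyme that simply clings to the resin releases none, and your assay has no antibody to obstruct. You can skip the masking controls.

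Make the ordinary check that readings lie within the standard curve. Report the results as phosphate released in ten minutes, bearing in mind that peptides nearing complete conversion will look alike even if their rates differ.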